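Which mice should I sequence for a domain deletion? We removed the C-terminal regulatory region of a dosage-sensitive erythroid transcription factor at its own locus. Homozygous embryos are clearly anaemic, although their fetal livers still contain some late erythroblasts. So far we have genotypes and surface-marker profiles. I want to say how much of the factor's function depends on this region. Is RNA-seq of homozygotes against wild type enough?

It is enough if the protein level is unchanged, which you have yet to measure. If that region helps repress its own gene, homozygotes may make two or three times the normal amount. Extra weakened protein could be sustaining those late erythroblasts, so even clear anaemia may understate the defect.

Get a null allele now and cross deletion carriers (Δ/+) with null carriers (+/−), keeping your intercross going. Stain stage-matched fetal liver cells with an antibody to a retained region. From geometric mean fluorescence, calculate R = (mutant − null)/(wild type − null), using conditionally deleted cells if nulls die too early.

Make whichever of Δ/Δ and Δ/− has R nearest one your main comparison with wild type. Expect that to be Δ/− if homozygotes reach about twofold or more. Phenotype both, and include +/− to control for having one copy. Less protein and worse anaemia in Δ/−, with nearly normal +/− embryos, would support compensation.

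The evidence for this effect comes from a single factor, so let your own staining decide.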